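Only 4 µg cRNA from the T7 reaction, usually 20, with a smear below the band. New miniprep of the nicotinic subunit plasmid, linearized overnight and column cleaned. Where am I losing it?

My best bet is RNase carried over from the new miniprep. The resuspension buffer contains RNase A, a column doesn't always remove it all, and degradation would explain both the low yield and the smear.

Linearize about 5 to 10 µg for two hours, then treat with proteinase K at 100 to 200 µg/ml and 0.5% SDS for 30 minutes at 50 °C. Extract with phenol/chloroform, then chloroform, precipitate with ethanol and wash with 70% ethanol. Use 1 µg per 20 µl transcription for two hours at 37 °C. Assemble it at room temperature, since spermidine in the buffer can precipitate cold DNA.

Alongside, transcribe an old good template or the kit control, both alone and mixed with the untreated new template.

- If the control smears only in the mixture, the prep contains RNase, and the treatment above should cure it.

- If the mixture gives less control RNA but it remains intact, suspect salt or ethanol from the column. Reprecipitating and washing will remove either.

- If the control works in both, run the new template on a gel. Overnight digestion can damage DNA, so look for one sharp band of the expected intensity, since absorbance can overestimate miniprep DNA. If it's smeared, cut a fresh aliquot briefly.

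- If the control fails alone, replace the water and try fresh nucleotides and polymerase. Compare samples taken before and after RNA cleanup to catch losses there.

Heat the RNA in formamide loading buffer at 70 °C for five to ten minutes and use fresh running buffer, so the gel doesn't add a smear of its own. If the cleaned template still fails, make a midiprep from a verified colony. I wouldn't inject this batch, because an uncertain amount of intact RNA will distort your subunit ratios.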